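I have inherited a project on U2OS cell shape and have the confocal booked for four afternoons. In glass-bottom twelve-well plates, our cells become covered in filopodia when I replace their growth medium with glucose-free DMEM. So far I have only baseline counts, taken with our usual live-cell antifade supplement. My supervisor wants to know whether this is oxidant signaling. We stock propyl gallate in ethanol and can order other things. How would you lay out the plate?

The natural first move is to add propyl gallate and expect fewer filopodia. In starved U2OS cells, though, 20 µM tends to produce more. The likely reason is that it behaves as a superoxide dismutase mimic, changing poorly permeant superoxide outside the cell into H₂O₂, which gets in and triggers the response. Order catalase and build the plate around removing and supplying H₂O₂.

First, drop the antifade if it contains antioxidants, as these can dampen the response. Visualize actin with LifeAct, because overexpressed fascin can add filopodia itself.

Second, assign ten wells, keeping ethanol equal in all of them:

- Three fed wells receive vehicle alone, 0.2 mM H₂O₂, or 20 µM propyl gallate.
- Three starved wells receive vehicle alone, 60 µg/mL catalase, or heat-inactivated catalase. These provide your central test.
- Two starved wells receive 20 µM propyl gallate, one with active catalase and one without.
- One starved well gets glucose back, since your medium change also removes serum.
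- One fed well receives peroxide plus catalase to verify that the enzyme works.

Third, begin starvation with two rinses, then use glucose-free DMEM containing 20 mM HEPES and 5 mg/mL BSA. Image every well after two hours of treatment, and measure filopodium number and length as separate outcomes.

Fourth, repeat with fresh cultures each afternoon. Use each day's means to work out the fraction inhibited, (starved − starved with catalase) / (starved − fed).

A large fraction, together with induction by peroxide in fed cells, supports an extracellular H₂O₂ signal, since catalase does not enter cells. Loss of the propyl gallate boost under catalase reinforces that reading. A fraction near zero still allows intracellular oxidants.

The boost has been characterized only narrowly, so let your plates establish its size. They will not settle its origin, because propyl gallate oxidizing in medium could also generate peroxide.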